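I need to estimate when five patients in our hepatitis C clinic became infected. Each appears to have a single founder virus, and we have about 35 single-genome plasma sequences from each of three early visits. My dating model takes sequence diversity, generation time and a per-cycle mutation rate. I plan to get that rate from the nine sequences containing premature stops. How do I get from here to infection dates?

Stops enter your samples both through fresh copying errors and through propagation of older defective genomes, probably supported by intact ones. Treating all nine as fresh could inflate the rate and make infections look too recent. A rate one-third too high shortens the inferred time by a quarter.

First check tryptophan codons for APOBEC3-type guanine-to-adenine editing. If present, handle its targets separately, merging repeats only with evidence of descent, and exclude them from your clock.

Then pool each patient's visits and count stops sharing a position and substitution once, since chance recurrence is negligible at this depth. Sum across patients for N. Sum possible stop-creating substitutions across all sequences, including identical ones, for T. Give your model μ = 3N/T.

Under neutral, star-like growth, elapsed cycles are approximately mean pairwise distance per site divided by 2μ. Multiply by generation time and count back from the sampling date.

Carry the exact Poisson limits through, expecting at least twofold uncertainty, and also show dates from the unmerged count. Undetected inheritance and reverse transcription errors may still inflate μ.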